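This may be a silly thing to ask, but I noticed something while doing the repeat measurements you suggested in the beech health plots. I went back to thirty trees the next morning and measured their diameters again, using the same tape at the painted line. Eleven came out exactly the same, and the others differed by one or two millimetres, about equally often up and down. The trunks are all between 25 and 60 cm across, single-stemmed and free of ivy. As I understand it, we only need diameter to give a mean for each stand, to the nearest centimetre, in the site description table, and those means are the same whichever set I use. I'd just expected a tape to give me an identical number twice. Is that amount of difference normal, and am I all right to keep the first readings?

Yes, that's entirely normal, and you're fine to keep the first readings. A tape sits slightly differently on the bark each time, and your tension varies a little, so a millimetre or two on trunks that size is good repeatability.

Your differences went up and down about equally, so they largely cancel in the stand means, and they're well below the nearest centimetre you're reporting. There's no need to measure again, so go ahead and fill in the table.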